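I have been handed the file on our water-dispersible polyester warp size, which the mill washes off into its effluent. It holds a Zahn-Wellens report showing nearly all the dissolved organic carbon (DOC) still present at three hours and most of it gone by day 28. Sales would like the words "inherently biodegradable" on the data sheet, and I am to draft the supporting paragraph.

What I have is evidence that carbon left the water. The three-hour sample only clears the intact polymer of rapid sorption. Fragments released later could cling to sludge or glass and draw the same curve, so true biodegradation might be less than half the removal. For now I will write: "DOC removal was X% after 28 days. Biodegradation was not distinguished from sorption and may be substantially lower."

The claim needs oxygen uptake and DOC from the same bottles. I will use washed, overnight-aerated sludge at 100 mg/L with 30 mg/L test carbon, in replicate sealed bottles with pressure sensors, sodium hydroxide traps and ample headspace. Blanks, reference and toxicity controls will run alongside, all dark at a constant 22 °C for 28 days.

Biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand. Biomass growth normally leaves this 10–20 points below DOC removal. If the gap is far wider and oxygen falls short of 60%, I cannot support the claim. The procedure is not standardized, so I will describe it fully.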